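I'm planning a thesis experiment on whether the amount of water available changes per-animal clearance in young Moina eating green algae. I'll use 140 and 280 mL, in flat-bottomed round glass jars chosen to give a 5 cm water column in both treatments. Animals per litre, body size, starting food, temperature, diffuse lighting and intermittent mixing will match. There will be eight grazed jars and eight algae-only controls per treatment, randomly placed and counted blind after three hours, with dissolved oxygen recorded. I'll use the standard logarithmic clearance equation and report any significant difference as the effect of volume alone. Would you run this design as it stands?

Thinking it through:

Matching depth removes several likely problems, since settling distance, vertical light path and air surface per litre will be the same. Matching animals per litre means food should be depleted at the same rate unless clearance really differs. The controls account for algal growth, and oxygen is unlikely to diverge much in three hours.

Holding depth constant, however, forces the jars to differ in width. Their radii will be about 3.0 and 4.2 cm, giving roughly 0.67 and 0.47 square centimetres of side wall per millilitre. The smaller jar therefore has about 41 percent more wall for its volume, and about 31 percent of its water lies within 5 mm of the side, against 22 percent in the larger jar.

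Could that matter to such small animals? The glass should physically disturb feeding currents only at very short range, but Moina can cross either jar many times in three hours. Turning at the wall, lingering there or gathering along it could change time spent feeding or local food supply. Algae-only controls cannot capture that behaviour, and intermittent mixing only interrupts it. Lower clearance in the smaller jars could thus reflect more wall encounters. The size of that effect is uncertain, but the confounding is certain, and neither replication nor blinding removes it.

What would a larger version of the same jar look like? Every dimension would grow by the cube root of two, about 1.26. Here only the width grows, so depth divided by diameter drops from about 0.84 to 0.59. The comparison changes shape along with volume, and any difference could belong to either.

Which way shape pushes rests on a small amount of experimental work and does not follow from the dimensions. At equal volume, clearance is higher in wider, shallower vessels and lower in taller, narrower ones. Slower swimming and more resting accompany the decline, although they have not been proved to cause it. The evidence covers young Daphnia and Moina in small vessels like these, and it supplies no correction factor. The present design is therefore likely to favour the larger jars and credit that to volume.

It should be run with the ratio held constant instead. Keep 140 mL at 6.0 cm internal diameter and 5.0 cm depth, and put 280 mL in jars 7.5 cm across, filled to about 6.3 cm, with algae-only controls in matching jars. This scaling is a logical remedy that has not been directly tested, and absolute depth still changes. The thesis should describe the result as the effect of volume at fixed proportions.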